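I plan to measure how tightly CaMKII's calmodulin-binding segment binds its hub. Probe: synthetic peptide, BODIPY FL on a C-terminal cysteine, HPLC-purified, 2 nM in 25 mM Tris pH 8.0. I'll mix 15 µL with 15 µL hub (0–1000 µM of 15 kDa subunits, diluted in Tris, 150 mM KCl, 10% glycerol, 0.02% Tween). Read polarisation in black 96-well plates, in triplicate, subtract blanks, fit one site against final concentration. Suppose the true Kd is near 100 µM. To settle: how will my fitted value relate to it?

Let's start with what each well contains: 1 nM probe, up to 500 µM subunits, 75 mM KCl, 5% glycerol and 0.01% Tween. Provided the hub stock matches its diluent, the additives are constant, so they cannot create a titration curve. The protein reaches 7.5 mg/mL, raising viscosity by only a few percent, which is tiny beside the tumbling change when a peptide binds a roughly 200 kDa ring.

Next we consider the plastic. A cationic, hydrophobic peptide can stick to its tube before it meets Tween. But we are so far below Kd that losing even half the probe costs signal without moving the midpoint.

Then we have the dye, which could stick to the hub or be quenched by tryptophan. Halving its brightness on binding would roughly double the apparent Kd, but we would see that in total intensity. Nothing here points to a large dye effect, and competition with unlabelled peptide would check its contribution to affinity.

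So we should expect a fitted value near 100 µM in subunit units, roughly within twofold, for this final buffer. Probe depletion is negligible. We reach only about 83% saturation, so the extrapolated plateau limits precision, and we should fit in anisotropy with that plateau free.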